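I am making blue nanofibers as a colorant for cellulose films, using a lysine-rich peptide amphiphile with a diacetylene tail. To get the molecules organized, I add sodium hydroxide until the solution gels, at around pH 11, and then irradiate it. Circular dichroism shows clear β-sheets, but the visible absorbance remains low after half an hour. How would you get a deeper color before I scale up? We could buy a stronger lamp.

Test the hydroxide step before buying anything. Base removes charge from lysine much as acid does from glutamate, and driving assembly that way can reduce diacetylene polymerization. The likely explanation is that neighboring monomers must sit in a particular geometry, which a gel full of β-sheets may still lack.

Prepare fresh 5 mM solutions with no added salt at pH 5, 7 and 9, and include your pH 11 preparation for reference. Keep the ones that stay fluid, since they may already contain long fibers. Give all of them identical illumination and read spectra at intervals from 30 seconds through 60 minutes, correcting for their initial cloudiness.

Use the integrated absorbance across 400 to 700 nm to compare polymer signal. Since you want blue, also look for a high ratio of 640 to 530 nm absorbance. Neither number is a percentage conversion. Refine the pH around the strongest blue sample and scale up there, whether or not it gels.

The preference for pH 7 is known only for one acidic amphiphile, and a cationic one may peak elsewhere. Recheck if you change salts or lamps.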